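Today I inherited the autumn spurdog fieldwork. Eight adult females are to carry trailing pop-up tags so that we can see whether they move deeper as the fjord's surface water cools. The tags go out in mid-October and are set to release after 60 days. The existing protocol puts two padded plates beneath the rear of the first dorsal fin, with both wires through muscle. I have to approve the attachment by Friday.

These records come from a tag that logs depth and temperature while the shark tows it, then detaches, surfaces and transmits. The mount therefore has to last until the programmed date, and that is the requirement I should judge it against.

When would muscle fail me? Wires can travel slowly through that thin tissue until the harness comes away, typically around six or seven months in. For a year of tracking, I would shift the plates forward and put the leading wire through the cartilage at the base of the dorsal spine.

Our tags come off in mid-December, though, after only two months. That leaves a margin of several months, and nothing in our question requires a longer record. I have no reason to make the crew learn a different needle path.

I am approving the protocol as written: plates on silicone pads, two parallel wires through the muscle clear of the spine, and a loop just long enough for the tag to trail free of the fin. Any early ending gets the routine check of its cause.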